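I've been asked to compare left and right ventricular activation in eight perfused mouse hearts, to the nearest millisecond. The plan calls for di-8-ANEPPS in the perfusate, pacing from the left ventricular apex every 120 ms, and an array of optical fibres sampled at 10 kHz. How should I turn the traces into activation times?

Each fibre collects from a volume, yet I'll be naming its signal after the surface. When a measurement pools a structure with whatever lies against it, the neighbour passes for a part. Microbiologists meet this when they digest a bacterial wall and call the released proteins bonded to it, although merely trapped ones come out too.

What else is in my volume? The right wall is thin, and behind it sits a stained septum with its own activation time. Late light from there would make the upstroke taller and its midpoint later. I'd report sluggish conduction in a normal wall.

In mouse hearts paced from the left ventricular free wall, right-sided upstrokes often do end in a slower second phase, probably from the septum. Half-amplitude times then run about 2 ms late, though that figure rests on little evidence.

So I'll map upstroke shapes with minimal filtering, then time every site by its derivative peak, using the shortest stable Savitzky–Golay window. That removes only about half the error. I'll report both timings, and won't attribute a 1–2 ms lag at two-phase sites to conduction unless unipolar electrograms agree.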